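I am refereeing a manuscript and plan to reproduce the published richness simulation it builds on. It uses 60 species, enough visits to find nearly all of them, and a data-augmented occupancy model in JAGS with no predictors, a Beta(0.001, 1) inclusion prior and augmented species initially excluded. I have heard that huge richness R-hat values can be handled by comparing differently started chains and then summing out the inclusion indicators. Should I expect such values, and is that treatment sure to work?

Yes, expect them. In that setup, near-complete surveys give the worst richness R-hat values, often above 1.5. However, comparing chains only diagnoses the trouble, and summing out has not been shown to cure it.

Add a chain starting with augmented species included, match the burn-in, and tabulate richness per chain. Check community-level occupancy and detection separately. If those converge and all chains hug the observed count, accept the distribution with its R-hat. If chains stick apart, try summing out, recheck, and tell the editor that the original interval should not be trusted.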